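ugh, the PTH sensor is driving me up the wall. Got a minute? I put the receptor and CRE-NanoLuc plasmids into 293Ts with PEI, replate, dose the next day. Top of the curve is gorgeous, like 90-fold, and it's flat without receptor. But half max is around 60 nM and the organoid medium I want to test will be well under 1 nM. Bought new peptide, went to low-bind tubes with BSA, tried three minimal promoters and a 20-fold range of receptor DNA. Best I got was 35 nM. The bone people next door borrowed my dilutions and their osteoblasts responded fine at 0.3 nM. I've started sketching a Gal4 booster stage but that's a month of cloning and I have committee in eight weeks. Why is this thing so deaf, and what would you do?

I'd suspect the transient transfection, since the osteoblasts clear your peptide and 90-fold says the reporter works. Transient sensors can be a hundredfold less sensitive than stable ones, probably because plasmid copy number varies between cells, which titrating DNA doesn't fix.

Put the receptor in a puromycin-selectable Sleeping Beauty transposon, cotransfect with transposase, and select for about ten days, starting at 2.5 µg/mL and checking that untransfected cells die. Transfect the reporter into that pool. The gain is uncertain for PTH1R, so run 1 pM to 10 µM beside transient cells, and check that your target concentrations exceed blank by three standard deviations. Allow three to four weeks.

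Sequence the whole receptor plasmid first, as a mutation, deletion or N-terminal tag disrupting the extracellular domain can also leave a full maximum with poor potency. Check it isn't PTH2R too, since the rat version responds poorly to PTH. If in doubt, use untagged, verified human PTH1R.

Meanwhile, check for peptide loss during incubation by comparing your usual dosing with four hours in serum-free medium plus 0.1% BSA. Try 100 µM IBMX as well, and replate with EDTA in case trypsin is damaging the receptor.

I'd shelve the Gal4 stage, which amplifies baseline too, unless the pool and its best clones fall short. Your fallback is next door: borrow their osteoblasts and readout, or use UMR-106 cells with a cAMP kit. Start that in parallel and you should have data for committee.

Make standards in unconditioned organoid medium, and confirm positives with a PTH-neutralising antibody, because PTHrP activates the same receptor.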